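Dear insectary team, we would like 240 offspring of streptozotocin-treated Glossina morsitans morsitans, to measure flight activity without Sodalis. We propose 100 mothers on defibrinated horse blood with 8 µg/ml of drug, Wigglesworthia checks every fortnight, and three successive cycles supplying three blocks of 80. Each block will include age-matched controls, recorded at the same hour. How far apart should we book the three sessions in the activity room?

Age and time of day both affect tsetse activity, but your matched controls cover them.

Before booking, notice that the calendar assumes treated animals will reproduce at the untreated rate, and that the only safeguard is a measurement of their symbiont. That detects harm arising from symbiont loss. If a compound attacks the animal's own organs, production can collapse with no change in the reading.

Here the organ is the ovary, and the fortnightly checks would give no warning. You could receive at most 100 offspring altogether, quite possibly far fewer, and your second and third sessions would have no treated group.

Females fed streptozotocin at 2.5–20 µg/ml undergo ovarian atrophy and deposit nothing after their first cycle, though Wigglesworthia remains normal. The drug is probably toxic to them directly. We suggest 0.5 µg/ml instead, which lets them go on reproducing and yields offspring without Sodalis. We would add it to every meal from emergence, about every 48 hours, and mate females on day three or four. We would hold all pupae by cycle and screen each cohort by qPCR and culture. Pencil in sessions about ten days apart, but confirm dates and block sizes only once we have compared second-cycle larvae per surviving female with untreated controls.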